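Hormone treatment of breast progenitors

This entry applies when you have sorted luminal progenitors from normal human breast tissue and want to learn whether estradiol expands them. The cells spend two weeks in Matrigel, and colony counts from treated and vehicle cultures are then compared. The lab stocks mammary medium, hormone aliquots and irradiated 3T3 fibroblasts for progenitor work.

1. Seed 50,000 progenitors per 96-well gel without fibroblasts. Dense cultures persist alone, whereas fibroblasts raise baseline frequency and can hide most of estradiol's roughly twofold effect.
2. Reserve feeders for the final colony assay, where they support all arms equally.
3. Measure PGR, GREB1, H19 and ESR1 at 24 hours, and optionally on treatment day seven, because responses vary. PGR usually rises, but flat PGR and TFF1 alone do not disqualify cultures.
4. Pilot survival and compare vehicle frequency with input, since evidence is limited and labs disagree.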